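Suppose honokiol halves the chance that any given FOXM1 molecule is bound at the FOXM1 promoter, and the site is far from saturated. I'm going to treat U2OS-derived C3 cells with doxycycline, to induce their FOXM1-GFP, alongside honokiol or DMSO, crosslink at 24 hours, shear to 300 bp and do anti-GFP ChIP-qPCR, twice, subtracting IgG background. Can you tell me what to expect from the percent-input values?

I start from what ChIP-qPCR was built around: an endogenous protein of fairly steady abundance, with an epitope that stays accessible after crosslinking. Far from saturation, the signal is roughly the amount of protein multiplied by each molecule's chance of being bound. The GFP tag should be equally accessible in both arms, but this protein is made during the treatment, so I can't simply assume equal amounts.

Could honokiol reduce induction? A further halving of fusion protein would give a quarter of the control signal, whereas a 20% shortfall would give 0.4 instead of 0.5, which is hard to distinguish in two ChIPs. Endogenous FOXM1 may well fall, because it promotes its own expression, but the fusion is driven by a doxycycline-responsive promoter outside that loop. A large loss would need general suppression of expression or faster degradation, and nothing given points to either at a tolerated dose. A GFP blot of parallel cells would confirm this.

I also wonder whether losing endogenous FOXM1 would free the site for the fusion and hide the effect. That requires competition for a mostly occupied site, and this one is mostly empty. Differences in cell number are handled by each sample's own input.

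So I expect the IgG-subtracted percent input with honokiol to be about half the DMSO value, equivalent to roughly one extra qPCR cycle relative to input. The absolute values depend on crosslinking and antibody efficiency, but as an illustration, 0.2% would become about 0.1%, provided the control signal sits well above IgG.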